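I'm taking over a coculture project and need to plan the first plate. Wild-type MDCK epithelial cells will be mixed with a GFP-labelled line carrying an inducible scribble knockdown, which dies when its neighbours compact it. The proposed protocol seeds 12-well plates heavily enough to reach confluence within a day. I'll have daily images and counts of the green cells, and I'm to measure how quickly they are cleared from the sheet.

Heavy seeding makes me pause for a moment. When differentiating mouse embryonic stem cells are mixed 1:1, crowding weakens the elimination of Bmpr1a−/− cells by wild-type cells. Results on that vary between labs, so with those cells I would start at 40,000 of each per well and check a density series against matched monocultures.

But my losers die from being compacted. This is mechanical competition, and crowding supplies the force that removes them. Seeding sparsely would delay or weaken the process I'm supposed to measure. The dense protocol is right, so here is how I'll run it.

1. I'll induce the knockdown ahead of time, following the line's usual schedule, and confirm that scribble is depleted. The inducer will stay in the medium throughout.
2. I'll count both lines, mix them at the protocol's ratio and seed triplicate wells at the proposed density.
3. I'll plate each line alone at the same total. The knockdown monoculture will show how much loss occurs without wild-type neighbours.
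4. I'll include a mixture with uninduced green cells, to see whether the labelled line is at a disadvantage even with scribble present.
5. Once the cells attach, I'll image marked fields for a baseline and note when each well becomes confluent.
6. I'll feed every well on the same schedule and return to those fields daily, counting green cells and recording how tightly they are packed.
7. For each day, I'll divide the green count by its baseline, then divide the coculture value by the monoculture value. A ratio that falls below one indicates elimination, and its decline over time gives me the pace of clearance.

Nothing in this job calls for a sparse pilot. I'll book the microscope and seed the plates densely, as proposed.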